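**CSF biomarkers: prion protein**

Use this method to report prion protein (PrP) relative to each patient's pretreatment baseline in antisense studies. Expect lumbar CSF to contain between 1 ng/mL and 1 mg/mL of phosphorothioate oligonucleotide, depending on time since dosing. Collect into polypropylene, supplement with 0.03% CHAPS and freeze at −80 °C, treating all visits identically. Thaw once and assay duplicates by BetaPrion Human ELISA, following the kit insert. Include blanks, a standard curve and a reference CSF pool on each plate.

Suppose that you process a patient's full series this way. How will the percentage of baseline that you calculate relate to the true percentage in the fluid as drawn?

If this series gave a wrong answer despite good blanks, standards and reference pool, the cause would have to be something that differs between visits and is absent from the controls. The oligonucleotide fits that description. Phosphorothioates bind PrP and can aggregate the purified protein, so drug in post-dose samples might hide PrP from the antibodies and imitate lowering. At 1 mg/mL, the drug is roughly 150 µM, far above the nanomolar PrP in CSF, whereas at 1 ng/mL there is too little to occupy much of it.

Binding, however, only matters if it removes PrP from the sample or blocks antibody recognition. Polyanions bind mainly to the basic, flexible N-terminal region, which need not obstruct recognition of the folded domain. Aggregation is favoured by concentrated, purified protein and low salt, whereas CSF contains dilute, glycosylated PrP in physiological salt, with competing proteins and added detergent. The sample is then substantially diluted in assay buffer, and high-affinity capture and washing further disfavour an electrostatic complex. To imitate useful lowering, the drug would have to conceal tens of percent of the PrP through all these steps. That is unlikely, although spiking baseline CSF with the highest drug concentration would check it directly.

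The other step invisible to plate controls is loss of PrP onto plastic before assay. This can be large with inconsistent handling, but CHAPS limits adsorption, and identical collection with a single thaw should make the remaining fractional loss similar at each visit. It will then largely cancel in the ratio.

The calculated percentage of baseline should therefore match the true percentage within ordinary assay error, with no appreciable oligonucleotide-dependent bias expected across the stated range. A sample that truly contains 50% of baseline PrP should read close to 50%.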